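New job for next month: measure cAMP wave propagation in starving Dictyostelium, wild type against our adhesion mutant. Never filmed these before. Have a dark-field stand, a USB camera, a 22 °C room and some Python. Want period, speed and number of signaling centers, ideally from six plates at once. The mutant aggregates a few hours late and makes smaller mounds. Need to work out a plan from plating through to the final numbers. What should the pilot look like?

Start with wild type alone until you get reliable waves, then film both strains together, long enough to catch the mutant's late start.

1. Grow both in HL5, assuming axenic strains, and harvest at 2 to 4 million cells/mL. Wash twice in KK2 buffer and call that time zero.
2. Plate on thin, level 1.5% KK2 agar at about 5 x 10^5 cells/cm², also trying half and double that. Let cells settle for 15 to 20 minutes, remove the liquid and dry until the shine just goes. Keep this consistent, because wetness strongly affects the waves.
3. Lock exposure, gain and focus, save lossless images and photograph a ruler. Aim for 20 to 40 µm per pixel. Six 35 mm dishes fit a field of roughly 12 x 8 cm, needing about 3,000 pixels across. If resolution or dark-field illumination falls short, film one pair at a time.
4. Take a frame every 20 seconds from 2 to about 16 hours, with a mound picture at 24. Use a dark, humid enclosure and check the temperature beside the plates. Lid fog ruins movies, so use antifog coating or keep the lids slightly warmer than the agar.
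5. In Python, subtract a running mean, smooth lightly and get the period from each pixel's time course. Take speed from kymograph slopes perpendicular to the fronts. Expect wild-type waves after roughly 3 to 6 hours, with periods of 5 to 10 minutes and speeds of a few hundred µm/min.
6. Use Hilbert phase maps to locate spiral cores and target sources, and report persistent centers per cm², checking one movie by eye.

Compare strains at matched times after wave onset, and report onset separately, since period and speed change during development. For the real experiment, run three plates per strain on at least three days, shuffling positions and treating day as the replicate.

Dark field reports cell shape changes, so an adhesion mutant could signal normally yet show faint waves. If so, check with a cAMP reporter such as Flamindo2.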